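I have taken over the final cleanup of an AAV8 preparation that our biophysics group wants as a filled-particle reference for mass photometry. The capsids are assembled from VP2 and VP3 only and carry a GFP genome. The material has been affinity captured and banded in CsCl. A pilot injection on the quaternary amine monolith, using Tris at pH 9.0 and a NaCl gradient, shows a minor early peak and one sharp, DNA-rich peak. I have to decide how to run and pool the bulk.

Is there any reason to distrust that sharp peak? With standard AAV8 there would be. A share of the full particles display the VP1-unique region on the outside, and density banding does not remove them. In a buffer like this one, with no magnesium, they mostly run with the main population. If I were trying to get the best transduction from such a vector, I would put 10 mM MgCl₂ in both buffers and discard the late peak that separates.

But these shells are built from VP2 and VP3. Neither protein contains the VP1-unique region, so there is no exposed form of it to separate. I can read the pilot in the ordinary way, as residual empties followed by full particles. Screening magnesium to look for that late population would only use up sample.

I will therefore scale up what already works.

1. I will make the pilot buffers again and dilute the bulk until its conductivity matches the pilot load.
2. After equilibrating the monolith, I will load within its capacity and wash to a steady baseline, saving the flow-through until I know the particles have bound.
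3. I will keep the same gradient slope in column volumes, take small fractions while recording 260 and 280 nm, and finish with a high-salt strip.
4. I will combine the fractions across the DNA-rich peak where A260/A280 is high and steady, leaving out the leading edge if it overlaps the empties.
5. I will bring the pool to neutral pH straight away and exchange it into the buffer the biophysics group uses.
6. Finally, I will measure genome recovery, check protein purity on a gel and have an aliquot examined for empty, partly filled and aggregated particles.

If the mass distribution is dominated by the expected filled species, I can aliquot the reference and hand it over.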